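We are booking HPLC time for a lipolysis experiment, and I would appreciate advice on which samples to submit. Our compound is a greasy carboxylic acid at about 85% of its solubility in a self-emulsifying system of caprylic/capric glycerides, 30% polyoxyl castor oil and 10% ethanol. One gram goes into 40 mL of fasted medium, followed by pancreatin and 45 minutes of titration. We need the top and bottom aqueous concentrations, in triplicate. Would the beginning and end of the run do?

Keep the beginning, provided you mean fully dispersed but still without enzyme. Replace the end with a sample about 5 minutes after pancreatin goes in.

Before digestion, your supernatant includes the drug carried in tiny droplets and may approach the theoretical maximum. Once lipolysis starts, drug can abruptly separate as a heavy oil with some precipitate. It then partly comes back, so 45 minutes could give a reassuring figure far above the true bottom.

Have lipase inhibitor waiting in the tubes, because the composition changes fast at that stage. Centrifuge both samples for 15 minutes at 9,800 g and 37 °C. The oil settles just over the pellet, and picking it up will inflate your low value. Submit uncentrifuged material too, then calculate percent aqueous as 100 × aqueous / total, accounting for dilution by enzyme and titrant.

Five minutes is a default drawn from limited data. If you can, run one vessel first with samples before enzyme and at 2, 5, 10, 15, 30 and 45 minutes, and use its lowest point for the triplicates.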